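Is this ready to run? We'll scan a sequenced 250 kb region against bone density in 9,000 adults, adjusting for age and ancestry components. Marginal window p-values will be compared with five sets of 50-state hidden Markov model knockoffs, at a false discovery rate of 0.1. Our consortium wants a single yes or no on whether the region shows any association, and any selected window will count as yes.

Population stratification is the usual concern, and your ancestry adjustment addresses it. A subtler one arises when correlated candidates are scored singly: bystanders pick up their neighbours' signal, and can beat controls that pick up less. This is probably why these knockoffs can exceed their target with marginal p-values, even for common variants, where sequential regression knockoffs hold it.

Some of your windows may well be selected that way. But such borrowing requires a real association in the region, and that is all your consortium is asking about. If one exists, extra windows leave the answer at yes. If none exists, there is nothing to borrow. Run the scan as planned and send your regional answer.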